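How far does a finding of "no effect" travel?

A layer of the solvent dodecane is used to catch volatile products above cyanobacterial cultures. It is nearly harmless to cells growing on nitrate, yet can inhibit dilute cultures growing on urea. Nobody knows why, but a tolerance test on nitrate would miss it.

Zebrafish larvae given extra cholesterol develop fatty livers that look dark under the microscope. The darkening becomes consistent only after about two days without food, possibly because fasting moves fat into the liver. Scoring fed larvae misses some responders.

The mechanisms may be unrelated, but in each case testing under just one nutritional condition can conceal an effect.

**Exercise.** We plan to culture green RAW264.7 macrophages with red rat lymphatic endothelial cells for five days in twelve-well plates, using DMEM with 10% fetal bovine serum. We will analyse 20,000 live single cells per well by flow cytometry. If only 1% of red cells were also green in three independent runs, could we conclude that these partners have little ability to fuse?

**Solution.** All three runs sample one well-nourished state, and repetition cannot reveal something that emerges only under strain. The serum-fed culture corresponds to the nitrate culture and the fed larva. It would underestimate fusion capacity, and we might discard a capable pair of cell lines.

The comparisons cannot tell us which challenge to apply. It is a particular fact about these cells that they rarely fuse in rich serum, but reach about 30% double positives without it, perhaps because withdrawal resembles tissue stress.

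Seed 20,000 macrophages with 50,000 endothelial cells per well in 5% serum overnight. Wash three times, then give low-glucose DMEM containing 1% low-endotoxin, fatty-acid-free BSA, keeping some wells in 10% serum as negative controls. Exclude engulfment by looking for mixed cytoplasm and multiple intact nuclei, and judge the ability to fuse from the serum-free wells on day five.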